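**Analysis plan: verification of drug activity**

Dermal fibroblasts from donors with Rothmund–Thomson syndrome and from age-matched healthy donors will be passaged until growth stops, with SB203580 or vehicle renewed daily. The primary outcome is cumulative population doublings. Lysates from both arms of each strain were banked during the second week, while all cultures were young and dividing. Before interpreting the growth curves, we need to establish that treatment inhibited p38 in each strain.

Loss of phospho-HSP27 (Ser82) is the customary criterion, but this signal can persist in Rothmund–Thomson fibroblasts despite p38 blockade, even when it falls in healthy controls. We will therefore immunoblot for total MK2, a direct p38 substrate, resolving its doublet at 45–50 kDa. A strain will count as inhibited when the upper, activated band is present with vehicle and absent with drug, and the lower band remains. Vehicle lanes lacking a doublet will be scored as inconclusive. Persistent phospho-HSP27 alone will justify neither excluding a strain nor increasing its dose.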